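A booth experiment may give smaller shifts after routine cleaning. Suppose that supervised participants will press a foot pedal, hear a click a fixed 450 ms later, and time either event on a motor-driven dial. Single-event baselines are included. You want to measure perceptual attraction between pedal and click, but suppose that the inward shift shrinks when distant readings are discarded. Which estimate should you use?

Neither mean identifies a perceptual effect. One possible cause is that some readings describe the wrong event. At this delay, a 4% rate adds roughly 18 ms of inward shift, and trimming hides the evidence. In online keypress-and-tone tasks with interleaved delays, a model of these mistakes is best for around a fifth of adults and can dominate a pooled fit. Your setup differs, so check whether it applies. Here is one workable way.

1. Restore the discarded readings and plot each participant separately. Count pedal judgments near +450 and −450 ms from the pedal, and make the matching comparison around the click. An excess at the other event suggests mistaken reports. Strays in both directions need a lapse term, while a relocated central peak cannot come from rare mistakes alone.

2. Put the pedal at zero. Use personal baseline biases and variances for a no-effect model, with pedal signal A ~ Normal(bA, vA) and click signal O ~ Normal(450 + bO, vO), whose densities are fA and fO.

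3. Estimate the mistake rate p from (1 − p)fA + p·fO for pedal judgments, swapping the densities for clicks.

4. Fit a probability-matching causal-inference model, leaving its prior c free. Draw 100,000 signal pairs and set D = O − A and V = vA + vO + s². With L the Normal(0, V) density at D, take q = cL/[cL + (1 − c)/T], assuming s = 10 ms and T = 250 ms. Each pair becomes A + D·vA/V and O − D·vO/V with probability q and otherwise stays unchanged. Using only this variant may put too many people in the mistake group.

5. Maximize each likelihood and rank models by AIC for each participant. Check by simulation that your single delay and trial count allow models and parameters to be recovered, including at rates of 2–4%.

People assigned to the mistake model may have real attraction too, and their removal handicaps that model partly automatically. Use the untrimmed data, and specify now that you will show estimates including and excluding them.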